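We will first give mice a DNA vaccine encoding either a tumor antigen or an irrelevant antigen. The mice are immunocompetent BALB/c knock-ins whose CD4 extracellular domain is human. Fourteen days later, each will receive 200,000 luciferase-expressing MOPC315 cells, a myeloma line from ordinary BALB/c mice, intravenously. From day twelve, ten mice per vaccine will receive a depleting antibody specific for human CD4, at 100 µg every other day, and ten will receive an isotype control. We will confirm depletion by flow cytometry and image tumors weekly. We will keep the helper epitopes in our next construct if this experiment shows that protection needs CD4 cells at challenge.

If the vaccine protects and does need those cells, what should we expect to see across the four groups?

Depletion begins twelve days after vaccination, so initial priming and early help for B cells and CD8 cells should already have occurred. Losing protection would then point to a need for CD4 cells around or after challenge, provided the antibody has no other important effect.

Could it attack the myeloma directly? If the tumor displayed its target, killing could conceal the loss of protection. But MOPC315 comes from ordinary BALB/c mice, so any CD4 it expresses is mouse CD4, which a human-specific antibody will not bind. That possibility falls away.

The antibody will remove regulatory T cells along with helpers, and luciferase is a foreign protein that could attract some immunity of its own. Depletion might therefore shift background tumor growth in either direction. However, all groups receive the same cells, and the two irrelevant-vaccine groups measure that shift, so the vaccine's benefit can be judged within each antibody treatment.

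Repeated injections could also provoke antibodies against the depleting reagent and shorten its action. That response largely depends on the helpers being removed, and flow cytometry would reveal failed depletion. I see no reason there to change the design.

If protection needs CD4 cells, I expect the tumor-vaccine mice given isotype control to show low or delayed luminescence, with some perhaps remaining tumor free. Tumor-vaccine mice given the depleting antibody should develop progressive disease, approaching the depleted irrelevant-vaccine mice, or falling short of them if dependence is partial. Both irrelevant-vaccine groups should show progressive growth, probably at broadly similar rates. I am fairly confident of this pattern, in which the vaccine's advantage shrinks or disappears with depletion. I would run the experiment as planned and keep the helper epitopes if it appears.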